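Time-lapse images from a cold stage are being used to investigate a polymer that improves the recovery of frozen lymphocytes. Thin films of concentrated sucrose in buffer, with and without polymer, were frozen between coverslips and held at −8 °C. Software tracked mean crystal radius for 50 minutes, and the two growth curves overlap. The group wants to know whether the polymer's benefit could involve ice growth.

As large crystals grow at the expense of small ones, mean radius roughly follows r³ = r₀³ + kt. The slope k belongs to the whole mixture in the film, so write

log k = b + pP + cC + jPC,

where P and C equal one when polymer or cells are present, and zero otherwise.

Both existing films have C = 0, so their difference estimates p alone. Among cells, the polymer's effect is p + j, which can be negative even when p is zero. Longer imaging of cell-free films cannot reveal j.

To obtain it, run both films again alongside washed lymphocytes with and without polymer. Use the protective dose, matched working cell densities, equal sucrose, and at least three independent replicates. Fit each slope and calculate

j = log[k(polymer + cells)/k(cells)] − log[k(polymer)/k(buffer)].

If both j and the first term are clearly negative, there is cell-dependent inhibition, which may contribute to recovery. Support for such effects is limited, and these four films will check whether lymphocytes show one.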